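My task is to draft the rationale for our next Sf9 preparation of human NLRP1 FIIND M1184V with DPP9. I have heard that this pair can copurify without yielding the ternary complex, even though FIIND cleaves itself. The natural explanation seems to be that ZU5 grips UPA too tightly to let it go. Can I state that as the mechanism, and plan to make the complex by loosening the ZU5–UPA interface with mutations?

I can offer it only as a possibility. What happens is that the two proteins pull down and coelute, while SEC–MALS shows essentially unoccupied DPP9 dimer. Free UPA is limiting, and expressing it separately produces the complex. Cleaved FIIND does run as one particle, which fits a tight grip, but UPA might instead be released and degraded. In that case, loosening the interface could gain me nothing.

I will write, "Free UPA limits assembly in this coexpression, possibly because ZU5 retains it."

For production, I will coexpress DPP9 and TEV-cleavable GST–FIIND with SUMO fused straight onto UPA at residue 1213, so that cellular processing leaves the native N-terminus. After GST capture, TEV cleavage and gel filtration, I will look by SEC–MALS for a leading species near 250 kDa, against 200 kDa for DPP9 alone.

The outcome isn't uniform across labs, so I will also measure a small preparation lacking SUMO–UPA. Unless that gives the heavier species with confirmed composition, I am keeping the fusion and leaving the interface unmutated.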